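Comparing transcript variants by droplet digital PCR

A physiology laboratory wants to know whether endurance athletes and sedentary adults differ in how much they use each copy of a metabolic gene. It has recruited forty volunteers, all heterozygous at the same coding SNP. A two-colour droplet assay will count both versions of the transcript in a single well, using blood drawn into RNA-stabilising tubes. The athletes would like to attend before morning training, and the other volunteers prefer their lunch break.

Book the two groups into alternating appointments across the same hours. Fill each pair of slots with one athlete and one sedentary volunteer in random order, and note the date, draw time and phlebotomist.

Measuring both alleles in one well removes shared factors such as RNA input. It cannot remove a change that happened in the donor. If one allele responds more strongly to the body clock or a meal, the true ratio moves during the day, and the convenient timetable turns that movement into an apparent group difference.

Using Poisson-corrected concentrations, fit log2(allele A/allele B) = group + date + phlebotomist + draw time, with precision weights. Allow curvature if numbers permit. Present the time effect, and the group estimate before and after adjustment. With linear drift, the unadjusted bias is the slope multiplied by the gap between the groups' mean draw times.

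Whether this particular gene drifts is unknown until measured. If existing samples fall into separate morning and lunchtime sets, label the comparison confounded and draw again. Flat trends within each session cannot reveal what happened between them.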